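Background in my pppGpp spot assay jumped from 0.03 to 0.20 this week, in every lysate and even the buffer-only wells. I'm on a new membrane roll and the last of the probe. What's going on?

I'd suspect the old probe first, with the new membrane a close second. High buffer-only wells clear the lysates, because something is holding label at the origin without them.

1. The last of the probe may contain aggregates, contaminants or breakdown products that stick where you spot. Spin it hard for 10 minutes and test the supernatant, then check it by PEI-cellulose TLC in 1.5 M KH2PO4 at pH 3.4. Replace it if you see much label at the origin or extra spots.
2. The new roll may retain nucleotide or wick poorly. Confirm that it is plain nitrocellulose with the same pore size, since charged nylon binds nucleotides. Keep it dry, and try another lot if spots spread less than before.
3. If you also made new buffer, excess magnesium or a contaminant could be precipitating the probe, so remake it.

The quickest test is to spot probe in fresh buffer on the new roll and on an old scrap or a borrowed sheet. High background on both points to the probe, while high background only on the new roll points to the membrane. If both are clean, it was the buffer.

Repeat this week's samples once blanks return to about 0.03, as subtraction won't restore the lost sensitivity. Next time, freeze single-use probe aliquots and save some good membrane for comparisons.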